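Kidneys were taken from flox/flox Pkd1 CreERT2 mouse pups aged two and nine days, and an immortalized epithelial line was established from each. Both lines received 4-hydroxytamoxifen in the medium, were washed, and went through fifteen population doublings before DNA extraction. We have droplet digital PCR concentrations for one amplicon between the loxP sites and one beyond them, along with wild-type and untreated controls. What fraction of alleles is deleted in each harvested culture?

Start with what each amplicon counts.

1. Suppose the sample contains N chromosomal copies of the locus, all originally floxed. The outside amplicon survives recombination, so it counts N.

2. If a fraction f has recombined, N(1 − f) chromosomal copies retain the inside amplicon. Cre releases the excised segment as a circle. If C circles remain, the inside count is N(1 − f) + C.

3. Call the measured inside/outside ratio R. Dividing by the wild-type ratio R0 removes any constant difference between the two assays, giving R/R0 = 1 − f + C/N.

4. Decide whether this ratio is enough. It can fall short when pups receive tamoxifen through milk and their kidneys are assayed directly. Measured deletion can then sink to about 1% with induction after the first week, and retained circles may hide some recombination. Such work needs a pilot and a calibrated junction assay for each induction age.

   These cells, however, were induced in a dish and then doubled fifteen times. No dose passed through a dam, and each culture has its own measurement. Circles are not expected to replicate, so the expansion dilutes them by 2 to the fifteenth power, or roughly 30,000-fold. C/N is negligible.

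5. Drop that term and rearrange to obtain f = 1 − R/R0. The ordinary formula therefore applies: percent deletion = 100 × (1 − R/R0).

6. Find the uncertainty from replicate undeleted controls. If their ratios have a standard deviation s, the noise near zero deletion is about 100 × s/R0 percentage points. Give any result within that noise as an upper bound, and compare untreated cells with wild type to check for background recombination.

Apply step 5 to each line and report the answer as deletion at harvest. The concentrations already in hand are sufficient.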